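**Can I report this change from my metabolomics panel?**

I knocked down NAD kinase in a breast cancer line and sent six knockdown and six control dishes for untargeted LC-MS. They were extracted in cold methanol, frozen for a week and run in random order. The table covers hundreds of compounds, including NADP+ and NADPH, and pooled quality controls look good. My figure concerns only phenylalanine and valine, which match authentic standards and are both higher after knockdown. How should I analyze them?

**Best answer:** Compare the protein-normalized peak areas you already have. Log-transform them, estimate each fold change with its confidence interval, and correct for multiple testing if you picked these compounds from the whole panel.

Fresh samples and a dedicated assay would be needed to claim that the NADP pool rose or fell. NADP+ and NADPH can degrade and interconvert unequally between groups during generic handling, which may reverse the apparent change. Your figure covers only phenylalanine and valine, which are stable under that handling, so go ahead and report their relative changes.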